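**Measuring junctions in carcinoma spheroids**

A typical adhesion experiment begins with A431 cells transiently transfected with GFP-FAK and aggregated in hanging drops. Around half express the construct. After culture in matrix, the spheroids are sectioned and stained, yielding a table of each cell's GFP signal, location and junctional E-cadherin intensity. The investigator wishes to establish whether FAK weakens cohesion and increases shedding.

The reference for every measurement is a parallel culture transfected with GFP alone, matched in spheroid size and transfection rate. GFP-negative cells within the test spheroid count as an exposed group. They may lose E-cadherin and detach while expressers in the core retain it. Treating them as untreated can thus turn a loss of cohesion into an apparent gain.

For shedding, calculate the proportion of cells detached and take test minus control for the total population, the negative cells and the positive cells. For E-cadherin, take the same three differences at matched locations with fixed acquisition settings, since expressers may keep the protein internally yet lose it at the rim. Include vimentin and N-cadherin to detect partial mesenchymal transition. Treat each independent transfection as one replicate, and lead with the total effect.

The action of FAK on neighbors rests mainly on qualitative images, and its mechanism is unknown. To distinguish it from transgene loss, aggregate marked, never-transfected cells with test or control transfectants and compare the marked cells.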